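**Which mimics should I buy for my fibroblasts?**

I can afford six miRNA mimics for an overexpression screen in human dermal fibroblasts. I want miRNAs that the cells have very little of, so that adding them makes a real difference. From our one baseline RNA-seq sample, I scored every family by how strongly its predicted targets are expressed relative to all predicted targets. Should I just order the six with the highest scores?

Those six have no demonstrated advantage over families in the middle. In one sample, low target expression hints that a miRNA is abundant, but high and middling scores go with similar miRNA levels. High scorers tend to have targets with long, GC-poor 3′UTRs, so you may simply be selecting a type of gene.

Use your scores only to set aside families whose targets are lowered. Pool the rest, choose by biological interest, and check those candidates by RT-qPCR, including their seed-sharing relatives. Then buy six that actually measure low.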